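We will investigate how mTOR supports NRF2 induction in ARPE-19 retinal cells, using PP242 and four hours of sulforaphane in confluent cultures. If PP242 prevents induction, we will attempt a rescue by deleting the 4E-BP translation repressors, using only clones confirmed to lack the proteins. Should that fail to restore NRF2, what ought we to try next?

Review: Residual repressor would be the usual explanation for a failed rescue, but your clone selection excludes it.

More important, every downstream experiment inherits a premise supplied by one reagent. A reagent that changes two things can make the wrong one seem responsible. Iodide given repeatedly to flower buds to remove peroxide also raises their petals' superoxide signal, by an unknown route, leaving the cause of shape changes ambiguous. If PP242 likewise has a second action, you could exhaust mTOR's effectors without finding anything.

I would return to the target, ideally before making clones. In HEK293T cells, Torin1, rapamycin and starvation can all leave induction intact while PP242 blocks it, probably off-target. NRF2's brief lifetime therefore does not guarantee mTORC1 dependence. Other groups' findings are mixed, and in retinal cells I can only suspect the problem. Test all four against vehicle, with and without sulforaphane, matching Torin1 (initially 250 nM) to PP242 by phospho-S6K and phospho-4E-BP1 in parental cells. Resume the search downstream only if Torin1 reproduces the block and genetic evidence supports it.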